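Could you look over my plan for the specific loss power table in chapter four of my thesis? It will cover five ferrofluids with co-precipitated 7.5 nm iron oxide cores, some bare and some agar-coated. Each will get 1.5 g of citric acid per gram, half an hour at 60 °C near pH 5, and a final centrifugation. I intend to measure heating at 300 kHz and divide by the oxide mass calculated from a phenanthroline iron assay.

Change the denominator. Your treatment often leaves roughly half the iron outside magnetic particles, so the assay will make your particles look weaker than they are.

Run a known volume of each final fluid in a magnetometer at 250 K, up to 5.5 T. Remove water's signal and extrapolate the high-field line to zero field. Divide that intercept by the aliquot volume and an assumed 50 A·m²/kg to get the magnetic oxide concentration, c. Tabulate power/(c × heated volume), show 0.7c beside assayed iron as a check, and put the assumed magnetization in your caption.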